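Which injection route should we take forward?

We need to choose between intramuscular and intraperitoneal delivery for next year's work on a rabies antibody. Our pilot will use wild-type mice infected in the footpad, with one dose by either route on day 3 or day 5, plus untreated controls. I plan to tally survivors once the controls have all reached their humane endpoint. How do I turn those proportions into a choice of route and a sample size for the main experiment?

Both decisions need survival at about day 100, so extend the pilot first. In normal mice infected peripherally with certain lyssaviruses, a single dose can hold off disease that still kills in the end. Virus can surge in the brain two to three weeks after treatment, and occasional deaths at five to ten weeks after infection are known for one rabies strain at least. Your tally could favor whichever route buys more time, and you would then size the main experiment around a difference that disappears.

Some regimens do protect for good, and reports vary from lab to lab, so find out how yours behaves. Keep weighing and examining all four treated groups. For each, set survival at the last control death beside final survival, without pooling the dosing days.

If a mouse declines late, measure its brain viral RNA by quantitative RT-PCR. Count a load like that of sick controls as delayed rabies, since even healthy survivors can be weakly positive.

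Book the cages for 100 days, and use the final proportions for both the route choice and the power calculation.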